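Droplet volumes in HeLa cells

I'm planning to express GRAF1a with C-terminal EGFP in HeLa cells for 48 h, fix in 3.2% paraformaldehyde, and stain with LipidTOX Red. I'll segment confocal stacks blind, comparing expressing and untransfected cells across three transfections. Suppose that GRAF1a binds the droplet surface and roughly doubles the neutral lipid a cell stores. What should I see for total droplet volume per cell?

Neutral lipid, mainly triacylglycerol and cholesteryl ester, is stored almost entirely in droplet cores at a nearly constant density. Twice as much stored lipid therefore occupies about twice the volume. Paraformaldehyde preserves droplets without extracting that lipid, and LipidTOX Red partitions into the core, so a protein bound at the surface should not prevent staining.

One thing to consider is whether a surface protein could pull droplets together so that segmentation merges neighbours. That would lower the droplet count and raise the apparent size of each object, but your measurement sums the volume over the whole cell. Two touching droplets contribute nearly the same total whether they are scored as one object or two. Optical blur makes absolute volumes approximate and can shift the ratio somewhat, but with the same acquisition and segmentation settings for both groups it is unlikely to conceal a doubling.

The extra lipid could appear as more droplets, larger droplets or both. If the number stayed constant, diameters would rise by only about 26%, so the images may look less striking than the totals. Individual cells will also vary with their expression level and starting stores, which makes the mean from each transfection the useful unit of comparison.

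You should see roughly twice the total droplet volume per cell in GRAF1a-expressing cells as in untransfected cells, with EGFP outlining the red cores wherever droplets are large enough to resolve.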